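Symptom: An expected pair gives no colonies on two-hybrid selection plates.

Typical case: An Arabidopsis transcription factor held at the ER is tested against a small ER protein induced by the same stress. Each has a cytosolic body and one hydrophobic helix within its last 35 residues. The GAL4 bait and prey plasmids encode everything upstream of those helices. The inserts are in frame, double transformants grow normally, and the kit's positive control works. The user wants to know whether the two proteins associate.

Likely cause: The constructs lack their tail anchors. Trimming seems sensible for a nuclear reporter, but the anchor region may be the binding surface or may hold the partners in position. Removing it from even one partner can erase the signal, whereas intact proteins can interact selectively in the ordinary GAL4 system.

Remedy:

1. Check the predicted topology, then amplify each complete coding sequence, including helix, tail and stop codon. Omit only a cleavable signal peptide, if there is one.
2. Place the GAL4 binding domain or activation domain at the N-terminus of each protein. These four plasmids are the primary test.
3. Complete a matching set of four that stop just before the helix.
4. In both orientations, test intact with intact, each intact protein with its truncated partner, and truncated with truncated. Score histidine selection and the stricter adenine selection.
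5. Run empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative. Soluble controls cannot detect indiscriminate helix association.
6. Verify expression by immunoblot.

Interpretation: If only intact pairs grow, controls are negative and the truncations are expressed, the signal requires the anchor region. Direct helix contact remains unproven, because truncation also relocates the protein. Growth of the doubly truncated pair shows that the cytosolic domains suffice. Growth with the unrelated anchored protein suggests stickiness. If nothing grows, binding is still possible, so move to split-ubiquitin or an assay in plant cells.

Follow-up: Confirm positives by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags on anchored and anchorless versions. To map the site, shorten from the N-terminus and repeat the controls, since fragments can acquire new partners.

Limits: Support comes mainly from one plant protein family on low-copy vectors, so your own deletion comparison must establish whether this pair needs its anchors. This remedy does not cover multipass proteins or luminal binding domains.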